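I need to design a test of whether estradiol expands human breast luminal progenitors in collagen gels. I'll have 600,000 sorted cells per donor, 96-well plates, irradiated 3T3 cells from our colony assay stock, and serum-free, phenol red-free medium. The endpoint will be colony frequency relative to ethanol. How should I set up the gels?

Stray estrogens from serum or indicator dye aren't a concern with this medium. The open choice is whether to give every well a living support. Anything that drives the readout in controls gets deducted from the treatment. In bacterial capture assays, for instance, blank particles can bind unexpectedly, probably via sugars, making true capture look small. In Matrigel, fibroblasts can boost progenitor frequency and probably conceal most of a twofold estradiol response. I could miss it in collagen too, though that's conjecture, and even Matrigel results vary by lab.

I'll start with 50,000 progenitors alone per well, allowing a week to establish and a week with 10 nM estradiol or ethanol. A pilot must check survival against input, with matched feeder wells to reveal masking. Spare gels will provide PGR, GREB1, H19 and ESR1 at 24 hours, perhaps also seven days. PGR ought to rise, but flat PGR and TFF1 alone won't mean failure.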